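A hearing researcher would naturally assume that a listener who says "rising" has heard the pitch rise. But people also give that answer to sounds that are merely high, including steep falls from a high start. Any measure driven partly by a second attribute will misclassify the cases that have plenty of it.

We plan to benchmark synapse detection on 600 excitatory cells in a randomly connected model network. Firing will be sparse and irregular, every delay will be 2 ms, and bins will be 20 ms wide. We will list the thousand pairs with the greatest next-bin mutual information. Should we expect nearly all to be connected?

This list also depends on a measure that opposite behaviours can satisfy. Just as a high falling tone earns a "rising", a spike that predicts silence earns a large score. In networks like this, many leading pairs can be anticorrelated, and most of those are unconnected. Expect the raw list to risk many false entries, which displace real synapses. Sort it by sign before interpreting it:

1. Count the four combinations of source state and next-bin target state, with 1 meaning a spike.
2. Take the sign of n11·n00 − n10·n01 from these counts.
3. For runs with precise timing and varied delays, where synapses can appear negative, instead scan lags in 1 ms bins and use the sign at the cross-correlation peak. Verify this untested variant against the wiring.
4. Report the list's negative fraction, then rebuild it from positive pairs alone.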